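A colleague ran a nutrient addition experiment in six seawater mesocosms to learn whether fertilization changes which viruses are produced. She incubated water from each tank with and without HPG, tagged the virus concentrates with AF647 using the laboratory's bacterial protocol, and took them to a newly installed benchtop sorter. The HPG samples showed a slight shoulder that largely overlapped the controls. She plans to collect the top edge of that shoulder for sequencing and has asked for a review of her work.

The incubations are sound, but I would redo the labeling on reserve material before sorting. The bacterial protocol clicks for 30 minutes in air. That serves a cell, which holds abundant new protein, but virions lie near the detection floor of this sorter as they do on others. The edge of that shoulder may contain much background and only the brightest viruses.

The important change is a long reaction with very little dye and no oxygen, which can raise signal and reduce background together. Oxygen exclusion maintains Cu(I) and should restrain DNA damage, and the DNA can still be amplified and sequenced.

1. Keep each 10 µM HPG incubation paired with its no-HPG control. If new incubations are needed, five days is reasonable for coastal water.
2. Concentrate on 100 kDa filters and rinse three times with 0.02 µm-filtered PBS.
3. Sparge all buffers and reagents with argon. Add fresh cocktail to reach about 250 µL with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide.
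4. Cap with minimal headspace and leave for six hours in darkness at room temperature.
5. Remove the reagents on 100 kDa filters, stain with SYBR Gold, store at 4 °C and sort within 12 hours.
6. Plot AF647 against side scatter. Take the threshold from the six-hour control, which also exposes chlorophyll in that channel.
7. Check sorted particles for both stains under the microscope. Lyse by liquid nitrogen freezing and alkali, then perform multiple displacement amplification.

Six hours is not an established optimum, and some waters sort well after 30 minutes. She should try both times on one tank's labeled and control concentrates, holding the sorter settings constant, and compare contig recovery at matched particle counts and sequencing depth. The shorter time is acceptable only if it resolves the population.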